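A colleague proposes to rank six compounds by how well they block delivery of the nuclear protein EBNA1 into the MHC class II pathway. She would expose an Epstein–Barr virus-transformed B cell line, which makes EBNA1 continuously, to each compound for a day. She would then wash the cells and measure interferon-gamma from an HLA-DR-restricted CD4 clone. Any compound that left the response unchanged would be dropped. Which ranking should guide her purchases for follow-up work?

Rank the compounds by how much they prevent recognition from returning after an acid strip. Her cells would enter the screen already displaying EBNA1 epitopes, so even a complete block of delivery could leave a strong response the next day. She would risk discarding her best compound.

In this type of B cell line, 20 minutes at pH 3.1 on ice clears detectable class II epitopes along with class I epitopes, and the cells survive and present again. That provides the empty starting point she needs. It also rules out class II as an acid-resistant control.

She should wash the cells in phosphate-buffered saline and gently resuspend them in ice-cold 0.131 M citric acid and 0.066 M Na2HPO4, pH 3.1. After the exposure, she should neutralise with excess medium and wash several times.

The evidence covers only a handful of class II epitopes, so a pilot with her clone comes first. It should compare mock treatment, a wash of one to three minutes and the full 20 minutes, testing viability and recognition immediately and after two days. Death or failed recovery calls for trying milder conditions. Residual recognition calls for adjusting the exposure and retesting. She should keep the mildest condition that gives survival, a fall to background and recovery.

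For the screen, she should divide stripped cells among compounds and vehicle, with matching unstripped cultures. Samples taken immediately and daily should be fixed in 1% paraformaldehyde for 10 minutes, quenched in 0.2 M glycine for 10 minutes and washed. Each well gets 100,000 targets and 2,000 T cells, with interferon-gamma read at 18 hours. Antigen-negative targets define background, and responses must stay below saturation.

She should buy the compounds that most reduce recovery relative to vehicle while leaving the cells viable and able to present added peptide.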